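## A clean oviduct hides thymic leak

Pax8rtTA;TetOCre mice recombine in thymic epithelium without doxycycline, even when the oviduct shows no leak. Checking only the reproductive tract therefore makes the system look tightly controlled. When this driver is used to activate T121, an inhibitor of the RB protein family, thymic overgrowth impairs breathing. Nearly all mice die within about two months, before widespread metastasis can be studied.

The leak likely causes this overgrowth by activating T121, although doxycycline-induced recombination may contribute. The leak could come from TetOCre alone or from residual Pax8rtTA activity, so replacing just one transgene may not remove it.

## Check treated and untreated thymus

Before adding cancer alleles, section thymus and oviduct from treated and never-treated reporter mice, co-staining for epithelium. Use Cre-negative reporter littermates for background. This detects recombination, not its source or consequences.

If thymic epithelium is labeled, pilot your real genotype with and without doxycycline. Compare breathing and thymus weight with Cre-negative littermates through your planned endpoint, because both groups could be affected. If only treated oviduct is labeled, proceed, but inspect your first mutants' thymi because alleles recombine at different rates. If treated oviduct is unlabeled, troubleshoot and repeat.

## Work around thymic overgrowth

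For early lesions, give six-week-old females 2 mg/ml doxycycline in drinking water for two weeks. Collect tissue one month after treatment ends, monitoring breathing throughout. With T121 plus one mutant and one deleted p53 allele, this captures tubal lesions and spread to the ovary.

To study wider metastasis, recombine oviduct organoids in culture and transplant them into the ovarian fat pad. Grafts of the same genotype can spread through the peritoneum in nude mice, although these hosts lack normal T cell immunity. Both approaches work in practice, but have not been compared with alternatives.

## Decide when to collect the thymus

The leak is established for this driver combination, and the overgrowth for T121 with or without mutant p53. In practical experience, deleting Brca1 or Brca2 with Pten and p53 using the same driver does not cause thymic overgrowth. Do not assume that other genotypes are safe.

Checking the reproductive tract is enough for oviduct lineage tracing with a neutral reporter. Likewise, validating the organoids is enough when graft hosts lack the transgenes. When the mouse itself carries the driver and a cancer allele, choose tissues by where the mutation could do harm as well as where the promoter is expressed, and include treated and untreated thymus.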